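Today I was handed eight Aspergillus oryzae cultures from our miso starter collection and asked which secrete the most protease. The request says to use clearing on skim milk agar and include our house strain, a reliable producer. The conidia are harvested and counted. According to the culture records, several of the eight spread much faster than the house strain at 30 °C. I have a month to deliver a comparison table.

Those growth records matter, because a fast colony can bury its own halo and land unfairly at the bottom of my table. I could read the plates young, but there might be little enzyme yet. I will chill them instead, halting expansion while the secreted protease slowly works outward.

I need replicate plates of uniform depth and nitrogen source, without nitrate, each spotted with about 1,000 conidia. They get 3 days at 30 °C, an edge marking and a photograph, then 7 days bagged at 4 °C. My day 10 columns will be colony diameter C, outer clearing diameter H, and (H − C)/2.

There is time for a pilot, which is good, since these durations are not proven best. Photographs during the hold should show fixed edges, a halo outside the house strain and cloudy blank plates. If colonies crowd the dish, I will shorten growth for everyone.

I will label the ranking provisional and assay the leaders' supernatants at miso-relevant pH and temperature. Their order in koji could still differ.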